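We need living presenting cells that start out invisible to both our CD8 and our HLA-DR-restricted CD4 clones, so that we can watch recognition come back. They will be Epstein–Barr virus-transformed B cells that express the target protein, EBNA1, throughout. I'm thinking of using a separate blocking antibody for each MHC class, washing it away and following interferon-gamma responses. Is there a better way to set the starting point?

Antibody falling off would expose old complexes and mimic fresh supply. Use one acid treatment instead, since in such lines it clears detectable epitopes from class II and class I alike and leaves cells able to present again.

Resuspend washed cells in 0.131 M citric acid with 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice. Neutralise in excess medium, wash repeatedly and reculture beside untreated cells. Fix aliquots at once and over the next few days. Your alleles may behave differently, so require good viability and an initial drop to background, then read each returning response as resupply.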